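Anyone testing microneedles on skin might assume that an array, once pressed in and weighted, stays in. Yet under a liquid drug reservoir, hydrogel needles can lift out. Cut off from the skin's water, they never swell or deliver anything, and the drug is blamed for failing to cross. Being in position at assembly is no guarantee of staying there in use. Now let's visit a formulation lab.

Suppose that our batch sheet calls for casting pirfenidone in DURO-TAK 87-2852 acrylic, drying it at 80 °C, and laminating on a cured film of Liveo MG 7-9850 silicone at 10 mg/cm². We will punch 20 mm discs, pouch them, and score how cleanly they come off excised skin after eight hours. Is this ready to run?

Look at where two finished pieces are simply pressed together. A contact like that goes untested until the experiment itself strains it, so its failure is easily mistaken for a result. The silicone film is our needle array, and the acrylic is the surface it must stay with. On removal the film can remain on the skin, probably because a gel designed to let go of skin lets go of acrylic too. We would score heavy residue and reject a perfectly useful adhesive.

The microneedles can be clamped down, but nobody can wear a clamp, so we must rewrite the batch sheet. Spread the silicone uncured on the matrix and let it crosslink in place, for 20 minutes at 80 °C. For that to succeed, the acrylic must be even and hold under 1% solvent. Raise the coat to 15–20 mg/cm² as well, since 10 holds in some processes and delaminates in others. Verify the weight by punching coated and uncoated discs, and release the batch only when trial pieces peel without smearing or transfer.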